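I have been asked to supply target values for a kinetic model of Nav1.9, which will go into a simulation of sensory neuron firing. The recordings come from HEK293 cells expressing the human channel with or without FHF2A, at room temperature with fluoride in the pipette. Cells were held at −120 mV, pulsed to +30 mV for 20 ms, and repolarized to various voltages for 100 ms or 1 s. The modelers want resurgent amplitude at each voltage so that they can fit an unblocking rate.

Whatever I hand over will be treated as unblocking, so I need to isolate the right component. FHF-mediated resurgence peaks about 2 ms after repolarization. Nav1.9 also carries a current that builds over tens of milliseconds and persists, even without FHF. If I export each sweep's maximum, the fit could give the blocker slow kinetics that do not belong to it.

I will overlay normalized traces from both groups and fix a window that opens once control tails have mostly gone and closes before the slow rise. Opening at 4 ms costs about a fifth of the peak at −70 mV, so I will go earlier if possible and have the modelers use the same window.

My target is 100 × the largest leak-subtracted inward current in that window, divided by peak transient current near −30 mV. I will not subtract the final current, since most of it develops after the hump.

The 1 s values get their own table. They probably represent window current, which I can check against activation × availability × (V − Erev), using each group's own curves.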